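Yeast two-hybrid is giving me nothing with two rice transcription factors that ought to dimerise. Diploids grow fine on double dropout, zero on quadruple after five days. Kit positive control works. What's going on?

My best bet is that quadruple dropout is too stringent for your pair, or that one fusion isn't working. Your diploids show that mating worked, but the kit control says nothing about your proteins.

- A weak interaction can activate HIS3 without satisfying adenine selection. Spot dilutions on medium lacking Leu, Trp and His with 0, 1 and 5 mM 3-AT, and give them a week at 30 °C. Include each construct against the empty partner vector, since transcription factors often autoactivate.
- The fusion may block binding. Swap bait and prey, as many pairs work only one way round.
- One protein may be missing or degraded. Check the reading frames and blot for both tags (Myc and HA in pGBKT7 and pGADT7). Use an alkaline or TCA extraction to limit proteolysis.
- A repression domain, such as an EAR motif, may silence the reporters. Remove it or test the dimerisation domains alone, which can also rescue expression.

Set up the gentler plates now from your existing diploids, and run the blot while they grow. Growth above the empty-vector controls points to stringency. If both proteins are present but nothing grows, make the swaps and truncations together.

If those fail too, try split luciferase in Nicotiana benthamiana or co-IP from rice protoplasts, because the dimer may need a plant modification or a third partner.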